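What can a harmless addition of liquid undo? Cell biologists print tiny islands of gene-delivery vector, so that cells on each island receive one construct. Rinsing around the time of seeding seems to increase mixing between islands, possibly by sweeping vector or loosely attached cells onto their neighbours.

Pharmacologists feed liquid drug through hydrogel microneedles pressed into skin. Under a loose weight the needles can lift out, and the drug then seems unable to cross. A clamped grid holds them far better. In each case, the interpretation relies on something remaining where it was put.

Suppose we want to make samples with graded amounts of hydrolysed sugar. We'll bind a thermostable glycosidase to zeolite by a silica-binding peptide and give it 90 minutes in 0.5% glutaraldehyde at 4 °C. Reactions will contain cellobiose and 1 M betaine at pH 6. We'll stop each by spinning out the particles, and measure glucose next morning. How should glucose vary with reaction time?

Notice that a reversible attachment must survive an unfamiliar liquid. If it gives way, the freed material can go on acting somewhere else. Our enzyme is like the wandering vector, and the light crosslinking like the loose weight. Betaine elutes the peptide, so expect enzyme in the supernatants. It may keep working overnight, raising the early points and flattening the series, so that the reaction looks faster than it is.

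We can't skip the liquid as the array printers skip their rinse, so we need the clamp. For this brief, cold treatment, that means about 10% glutaraldehyde, since even 3% leaves enzyme removable. Use 100 µL per 5 mg of loaded zeolite, rotate for 1.5 hours at 4 °C, and wash three times. Then challenge an aliquot with three five-minute rounds of 1 M betaine, beside an uncrosslinked control. Only the control should give active eluates.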